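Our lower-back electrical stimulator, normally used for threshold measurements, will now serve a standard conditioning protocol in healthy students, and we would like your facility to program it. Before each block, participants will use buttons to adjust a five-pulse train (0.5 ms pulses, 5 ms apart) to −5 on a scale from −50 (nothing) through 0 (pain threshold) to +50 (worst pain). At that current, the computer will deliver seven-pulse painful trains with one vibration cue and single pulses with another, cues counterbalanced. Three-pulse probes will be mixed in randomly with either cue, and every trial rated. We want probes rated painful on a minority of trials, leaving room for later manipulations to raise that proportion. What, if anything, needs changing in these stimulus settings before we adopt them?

I need the probes to cross zero on some trials, so I should work out where they will sit. Pulses 5 ms apart will fuse into one brief sensation whose strength, at fixed current, generally grows with pulse number. The calibration puts five pulses at −5, already just below pain. Three pulses should fall lower, and seven higher, though not necessarily above zero.

That suggests probes that are almost never painful. A proportion near zero would technically be a minority, but a later manipulation could then raise perceived intensity without moving any ratings across the threshold.

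Does the calibration carry over to the trials, though? Participants adjusting the current control and anticipate the stimulus. Computer-delivered trains, unpredictably mixed with stronger ones, may hurt more, perhaps enough to lift the probes well above where pulse count alone would put them. Concurrent vibration and habituation could push the other way. I have no basis for assuming these effects cancel. Recalibrating before each block corrects drift and counterbalancing handles differences between cues, but neither ties a self-adjusted five-pulse rating to the frequency of pain from three-pulse probes.

Simply switching the probes to five pulses would keep that mismatch in context and narrow their separation from the painful trains. It is better to set the current using the response they actually care about.

I would keep the one-, three- and seven-pulse trains but change the calibration. Self-adjustment would supply only a starting current. A short computer-delivered run of mixed trains, with vibration balanced across train types, would then tune it until roughly a quarter to a third of three-pulse probes are rated painful. Before adopting this, I would pilot it to confirm that this proportion holds through a block and that seven pulses are reliably painful yet tolerable.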